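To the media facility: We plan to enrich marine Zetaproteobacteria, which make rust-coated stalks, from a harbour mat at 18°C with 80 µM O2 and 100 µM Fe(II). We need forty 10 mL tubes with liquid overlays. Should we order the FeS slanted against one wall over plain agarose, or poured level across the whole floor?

Reply: Those stalks bear on the choice. Cells that build their own ballast tend to end up on the floor of a vessel, so the floor has to be habitable. On level FeS, yours would land where oxygen is almost absent. This probably holds back freshwater iron oxidizers, and I suspect it could cost you marine ones too.

Order the slant, with bare agarose beside it as a shelf. We would set 0.6 mL of FeS agarose at 45° on 1.5 mL of 0.5% agarose, then add 4 mL of liquid under air. Send us the harbour's major ion concentrations so that we can match them.

Since the design comes from freshwater work, take a few level tubes too, and compare enrichment by qPCR. Before inoculating, track shelf O2 and Fe(II) in blanks for a fortnight. If they miss your field values, we will alter the plug or liquid volume.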